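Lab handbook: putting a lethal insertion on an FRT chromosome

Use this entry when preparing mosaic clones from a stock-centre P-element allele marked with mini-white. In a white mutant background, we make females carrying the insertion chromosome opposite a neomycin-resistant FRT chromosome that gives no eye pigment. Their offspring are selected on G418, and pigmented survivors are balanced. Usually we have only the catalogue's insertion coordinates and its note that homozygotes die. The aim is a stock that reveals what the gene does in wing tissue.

Keep recombinants of every eye shade and genotype them before choosing. The meiosis that joins your allele to the FRT can also separate it from an unlisted second insertion. Your allele may give the fainter colour, so the reddest survivor may lack it.

1. Design a PCR with one primer in the transposon and one in the neighbouring gene sequence. Only an insertion at the intended site gives this junction product.
2. Add a reaction internal to the transposon and a genomic control. Test the original stock and the FRT strain too, so that you can distinguish a missing allele from a failed reaction. Choose an internal target absent from the FRT construct.
3. Compare survivors of equal age and the same sex, because both affect pigment. Repeat this at every generation.
4. Found separate lines from single flies of each shade, including the faintest. Pooling would mix different chromosomes. Let founders breed before extracting their DNA.
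5. Choose junction-positive lines. An internal product without the junction means an insertion elsewhere. Do not substitute a lethality test, since each insertion may kill homozygotes.
6. Outcross carrier females, retaining the FRT, until their pigmented offspring show one shade. Then balance and genotype again. A positive founder may have carried both insertions, and a balancer would keep them together. If no line has the junction, return to the original stock.
7. Measure target mRNA against wild-type siblings with several biological replicates. A true heterozygote may lose only a quarter, about 0.4 cycles. A wrong line may even show raised expression, so a difference from wild type does not prove identity.
8. Keep any line with only the other insertion as an additional control.

The evidence for this problem comes from one stock, so its frequency is unknown and pale is not always correct. Use copy-number measurement or insertion mapping to exclude tightly linked or similarly coloured insertions.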